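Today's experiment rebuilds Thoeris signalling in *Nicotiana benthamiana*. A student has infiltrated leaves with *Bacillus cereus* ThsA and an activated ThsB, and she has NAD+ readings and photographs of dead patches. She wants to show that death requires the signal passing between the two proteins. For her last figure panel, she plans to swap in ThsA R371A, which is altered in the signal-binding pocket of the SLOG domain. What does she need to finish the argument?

She first needs to see what R371A does alone, compared with wild-type ThsA alone. The SLOG domain appears to have two jobs: it senses the signal, and it holds the NADase off. Unstimulated wild type lowers leaf NAD+ mildly and leaves the tissue alive, but R371A can drain it further and kill without any ThsB. Her negative control could look positive, and picking another pocket residue carries the same risk.

So she takes *eds1* plants and expresses the mutant by itself, beside wild type, catalytically dead N112A, empty vector and constitutively active SARM1. She repeats that set with the active producer, and again with its catalytic-glutamate mutant. Remember that native ThsB is silent without phage. Replacing part of its BB-loop with glycines activates it.

She starts each Agrobacterium strain at OD600 0.4, making the total 0.8 with empty vector. If the producer depletes NAD+ or kills alone, she dilutes it until it does neither, even below 0.01. She measures NAD+ at about 40 hours, follows ion leakage from day three, and scores death on days five to six. A green patch may still have lost NAD+.

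Now she compares at similar protein levels. More depletion than wild type without a producer means autoactivity. The mutant is simply signal-blind only if its basal activity is not raised and the active producer adds nothing. If NAD+ is near the assay floor, she lowers expression before judging that response.

For her figure, wild type with the dead producer tests signal dependence, and N112A tests the need for catalysis. Adding N112A to R371A should abolish both depletion and death.

The evidence here covers one overexpressed ThsA in one plant, so retest other orthologs and hosts. The mutant might also be responding to plant metabolites, which assaying purified protein with and without leaf extract could help reveal.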